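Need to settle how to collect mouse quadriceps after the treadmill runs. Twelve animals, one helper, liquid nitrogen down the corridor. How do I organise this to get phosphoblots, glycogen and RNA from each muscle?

Freeze each quadriceps whole, right beside the treadmill, then powder it later and split the powder three ways. That keeps collection fast and evens out the muscle's regional differences in fibre type and glycogen. Bring the nitrogen over in a vented dewar, provided the room is adequately ventilated. Otherwise, clamp the muscle between metal blocks chilled in dry ice, which beats carrying it down the corridor unfrozen.

On the day:

- Stagger starts so mice finish ten minutes apart, giving about two hours of collection. Alternate groups and match time without food, since glycogen shifts through the day.
- Label and chill cryovials beforehand, and have your helper run the treadmill, record times and handle tubes while you dissect.
- Use your quickest approved killing method, ideally cervical dislocation if you're trained, because CO2 and anaesthesia can alter phosphorylation.
- Take the same leg first and freeze it immediately, preferably with precooled tongs, aiming for under a minute after death. Keep the second as a spare and store both at −80°C.

On another day, grind each muscle in a nitrogen-cooled mortar, cleaning between animals, and weigh it into chilled tubes. Expect roughly 150 to 200 mg from an adult.

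- For blots, homogenise 40 mg in 400 to 600 µL of cold lysis buffer with protease and phosphatase inhibitors.
- For RNA, homogenise 25 mg straight into 1 mL of TRIzol. If you prefer columns, use a fibrous tissue kit with proteinase K.
- For glycogen, heat an accurately weighed 15 to 20 mg in 250 µL of 2 M HCl at 95°C for two hours in screw-cap tubes. Neutralise with NaOH and measure glucose by hexokinase assay. Amyloglucosidase digestion with a free glucose blank is better for heavily depleted muscle.

Rehearse on a spare carcass so that your first mouse isn't your slowest, and keep the spatulas in nitrogen, because the powder thaws and sticks the moment it touches anything warm.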